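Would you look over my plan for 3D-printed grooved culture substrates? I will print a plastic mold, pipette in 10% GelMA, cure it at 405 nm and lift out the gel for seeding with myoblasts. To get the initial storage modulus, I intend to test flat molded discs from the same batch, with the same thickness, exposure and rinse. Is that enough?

Yes, it is. Cast values mislead when the GelMA itself is printed into a gelatin microparticle bath, which leaves it more than ten times softer. Your printer only makes the plastic mold, so your substrate is a casting, just like your test discs. Punch 8 mm samples and measure them between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s, repeating across independent batches. Report that storage modulus, with no correction, as the initial stiffness of your substrates.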